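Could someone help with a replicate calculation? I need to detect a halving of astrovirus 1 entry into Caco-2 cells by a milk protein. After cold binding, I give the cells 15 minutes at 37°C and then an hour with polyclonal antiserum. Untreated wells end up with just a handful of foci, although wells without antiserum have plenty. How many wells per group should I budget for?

Best answer: Fix the timing before calculating power, because your short warm-up is probably causing those low counts. Half-escape from serum can take around two hours here, over twice as long as genome release, despite uptake coming first. Some viruses need only minutes, so measure yours.

Using untreated cells and unchanged antiserum conditions, sample at 0, 15, 30, 60, 120, 180 and 240 minutes. Time zero should be nearly blank. Choose the time when foci reach half the no-antiserum count, then base your replicate calculation on the mean and variance there.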